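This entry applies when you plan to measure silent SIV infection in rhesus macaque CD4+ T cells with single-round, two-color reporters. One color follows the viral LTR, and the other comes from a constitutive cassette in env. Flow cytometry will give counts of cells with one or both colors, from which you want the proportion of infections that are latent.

1. Locate the cassette before trusting the counts. In HIV-1, insertion between the tat/rev exons can deplete Tat and Rev and create artificial latency, and SIV shares that exon arrangement.
2. Transfect the reporter and its unmodified parent in parallel, because laboratories report differing outcomes.
3. Quantify spliced tat and rev relative to gag by RT-qPCR, which reveals any shortage.
4. Keep a reporter that resembles its parent. If it gives much less, shift the cassette beyond the second coding exons and retest.
5. Titrate each construct, since larger inocula can lower latency, and compare them at equal total infection.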